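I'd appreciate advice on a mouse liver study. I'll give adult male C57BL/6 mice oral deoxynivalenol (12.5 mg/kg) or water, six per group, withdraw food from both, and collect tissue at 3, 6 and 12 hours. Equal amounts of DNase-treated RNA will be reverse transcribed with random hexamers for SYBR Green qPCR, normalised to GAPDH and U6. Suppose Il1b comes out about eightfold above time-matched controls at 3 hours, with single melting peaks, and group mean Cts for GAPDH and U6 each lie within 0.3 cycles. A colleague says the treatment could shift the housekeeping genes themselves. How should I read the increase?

Your colleague's concern can be checked against the numbers you already have. An eightfold increase corresponds to about three cycles at near-ideal amplification efficiency. For normalisation to create that result, the reference transcripts would have to fall about eightfold in treated livers, making their Cts about three cycles later. You put equal amounts of RNA into each reaction, so a change of that size would be obvious in the raw Cts.

Instead, both references differ by no more than 0.3 cycles, or about 1.2-fold. Even if all of that difference were caused by treatment, the Il1b increase would still lie between roughly 6.5-fold and 10-fold. GAPDH and U6 are also transcribed by different polymerases and serve unrelated functions, which makes their agreement more reassuring. Reference drift is too small here to affect your conclusion.

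The rest of the design supports the same reading. Time-matched controls with food withdrawn share the effects of fasting and time of day, DNase treatment limits genomic signal, and single melting peaks are consistent with specific products. A rapid rise also fits the ribotoxic stress response to deoxynivalenol, which activates MAP kinases and induces inflammatory transcripts within hours.

Read this as a real, roughly eightfold increase in hepatic Il1b mRNA at 3 hours. Normalise to the mean Ct of the two references, run the statistics on the individual animals' ΔCt values, and report the fold change with its confidence interval.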